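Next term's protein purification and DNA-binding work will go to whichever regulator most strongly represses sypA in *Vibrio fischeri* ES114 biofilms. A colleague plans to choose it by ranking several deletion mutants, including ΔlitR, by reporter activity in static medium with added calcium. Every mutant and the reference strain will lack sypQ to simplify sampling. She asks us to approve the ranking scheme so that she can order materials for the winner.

The ranking needs support from matrix-intact strains before it directs a term's work. Under her conditions, deleting litR gives around twice the reporter activity when sypQ is absent, but very little increase when it is present. LitR's place on the list could therefore depend on the background, even though every strain shares the deletion. The discrepancy is established for LitR, so the other candidates need testing individually, and no common correction factor is justified.

We suggest the following revision.

1. Put each regulator deletion into the intact reporter strain as well. Each candidate then has a four-strain comparison: wild type, regulator mutant, ΔsypQ and double mutant.
2. Grow these together, unshaken and with calcium, in biological replicates. Shaking to reduce clumps is no shortcut, as shaken ΔsypQ cultures show no clear rise on losing litR.
3. Take films and clumps into the samples, including those from ΔsypQ strains, which can also grow at the surface.
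4. Divide each mutant's normalised activity by that of the reference with the same background. Where a candidate's two ratios agree closely, its convenient value can stand.
5. Where they disagree, list both and leave the rank open. A low intact reading could conceivably reflect active cells missed in sticky material, so it is too early to discard the candidate.
6. For those candidates, attempt a whole-culture assay on all four strains, bearing in mind that this has yet to be shown to resolve the discrepancy. Recover film and wall growth with the liquid, lyse mechanically, confirm lysis, and normalise to total protein.
7. If the difference disappears from either side, enter the whole-culture ratio, since routine handling was the likely fault. If it persists with recovery, lysis and normalisation verified, enter the intact ratio.

She should rank the candidates on those final values and then order materials for the leader.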